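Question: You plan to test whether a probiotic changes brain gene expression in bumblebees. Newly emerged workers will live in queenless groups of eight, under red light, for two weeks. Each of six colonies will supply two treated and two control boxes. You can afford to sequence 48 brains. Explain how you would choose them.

Model answer: Family background is the obvious concern, but every colony contributes equally to both treatments. What remains uncontrolled is what each individual becomes while it waits. Animals of equal age can settle into different physiological roles, and an uneven draw of those roles can imitate or bury a treatment response. Should the probiotic sample contain more workers of one role, that role's genes would be misreported as probiotic targets.

Caged honeybees separate into nurse-like and forager-like states by day 8, even in the dark, and roughly tenfold more brain genes can track state than track microbiota. They should be classified by cuticular hydrocarbons before brains are chosen. Bumblebee labour depends less on age, so the same split is only a possibility, and queenless workers also differ in ovary activation.

I would therefore freeze all brains individually and profile each bee's hydrocarbons against nurses and foragers from the source colonies, recording weights, gland size and ovary development. If classes appeared, I would balance them across treatments and include class in the model. If the probiotic changed their frequencies, I would instead select randomly and present adjusted and unadjusted results.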